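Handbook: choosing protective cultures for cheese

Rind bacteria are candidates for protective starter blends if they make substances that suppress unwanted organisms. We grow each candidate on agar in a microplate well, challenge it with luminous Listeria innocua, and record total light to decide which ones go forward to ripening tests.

Deliver the Listeria in broth, and advance only cultures that reduce its light to background.

1. Pipette 100 µL of broth suspension onto each grown culture. In an agar layer, poorly diffusing inhibitors leave luminous survivors around the edge, masking useful candidates.
2. Read after 24 to 48 hours, requiring light no greater than the mean of reporter-free blanks plus four of their standard deviations. Lesser dimming may simply be competition.
3. Check known producers and nonproducers first, because this reporter needs its own validation, and confirm hits independently.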